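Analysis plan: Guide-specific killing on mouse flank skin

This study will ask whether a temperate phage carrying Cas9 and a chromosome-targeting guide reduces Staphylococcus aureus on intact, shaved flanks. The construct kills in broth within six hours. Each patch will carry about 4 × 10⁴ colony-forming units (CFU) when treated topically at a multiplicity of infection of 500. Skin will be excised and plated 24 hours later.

The primary comparison will use 2 × 10⁷ particles per patch in hydrogel, piloted to stay moist for at least six hours. Plain liquid dries within about 15 minutes and may permit adsorption yet give no killing at this dose, probably because Cas9 expression requires hydrated cells. Killing will be calculated as mean log₁₀ CFU with non-targeting phage minus that with targeting phage, both in gel. Because the supporting evidence is narrow, we will also estimate this difference in buffer. A null result in buffer alone will not count as construct failure.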